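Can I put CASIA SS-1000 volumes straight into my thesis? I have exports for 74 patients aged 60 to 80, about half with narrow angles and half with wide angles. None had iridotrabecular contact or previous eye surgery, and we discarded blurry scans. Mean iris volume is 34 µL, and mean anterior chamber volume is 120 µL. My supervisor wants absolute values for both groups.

**Best answer:** Your chamber figure is probably close, but the iris is likely nearer 37-37.5 µL. Even in crisp images, pigment obscures the root and the pupil edge merges with the lens, so the automatic boundary leaves tissue out. This affects both groups.

If you still have the images, edit every radial slice:

1. Take the iris root out to the ciliary body junction. This matters most.
2. Include the full pupil margin and posterior pigment epithelium.
3. Bring the angle recess to its true apex, and correct the anterior lens surface.
4. After a second person's review, recalculate V ≈ (π/N) Σ(A × r) over the 2N halves of your N slices, where A is area and r is the centroid's distance from the axis.

Look again if the iris shrinks or the chamber moves by more than a few percent.

If only the exports survive, add 3-3.5 µL to the iris, take 1% off the chamber, and call both estimates. These allowances rest on limited evidence and assume comparable software. Eyes also vary, so check that your conclusions survive iris additions of 0-8 µL.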